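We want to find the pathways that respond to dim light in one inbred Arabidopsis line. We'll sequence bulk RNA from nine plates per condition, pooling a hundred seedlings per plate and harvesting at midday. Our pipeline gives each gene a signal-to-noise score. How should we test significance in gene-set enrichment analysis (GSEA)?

Your score blends response with measurement quality, and blended scores can single out groups for the wrong ingredient. Crushing a protein gel is similar: softness suggests a weak network, yet sometimes probably reflects bubbles.

Pooling inbred seedlings may leave little variation except counting noise. If so, highly expressed genes will outscore others that change just as much. Shuffling samples wipes out those extremes, making sets that contain a few look falsely enriched, even with nine replicates.

That's only a suspicion in your plants, so check before choosing. Obtain edgeR dispersions and plot score spread by mean count, 1,000 genes per bin. Permute samples if the spread is level and dispersions mostly exceed 0.1. If it keeps broadening, choose unweighted preranked GSEA with gene-set permutation, and cross-check with camera, since co-regulation can inflate significance.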